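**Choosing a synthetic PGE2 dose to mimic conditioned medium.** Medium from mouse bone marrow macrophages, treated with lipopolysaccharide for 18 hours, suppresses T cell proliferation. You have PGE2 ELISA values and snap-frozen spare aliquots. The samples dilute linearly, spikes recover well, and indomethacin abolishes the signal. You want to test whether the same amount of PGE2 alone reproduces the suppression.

Copying the ELISA value could deliver more PGE2 than the macrophages made, wrongly making it appear sufficient.

**Likely cause:** The antibody may also bind related cyclooxygenase products. These can dilute linearly, preserve spike recovery and disappear with indomethacin, so your controls cannot exclude them.

**Remedy:** Set the dose by liquid chromatography with tandem mass spectrometry.

1. Spike 1 mL of supernatant with 2–3 ng of PGE2-d4.
2. Extract with acidified isopropanol/hexane, then hexane, then chloroform/methanol. Dry the pooled organic layers and redissolve in 100 µL methanol.
3. Confirm with authentic standards that your C18 column resolves PGE2 from PGD2, which shares its transition.
4. Record negative-mode transitions 351.2→271.1 (PGE2) and 355.2→275.1 (PGE2-d4).
5. Calibrate the area ratio against standards and divide by the original volume. Each ng/mL corresponds to 2.84 nM.

**Verification:** The discrepancy does not appear in every laboratory, so compare both assays on matching aliquots.

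**Fallback:** Without mass spectrometry, regard the ELISA figure as a probable ceiling. Titrate downward in threefold steps over a hundredfold range, and claim no matched dose.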